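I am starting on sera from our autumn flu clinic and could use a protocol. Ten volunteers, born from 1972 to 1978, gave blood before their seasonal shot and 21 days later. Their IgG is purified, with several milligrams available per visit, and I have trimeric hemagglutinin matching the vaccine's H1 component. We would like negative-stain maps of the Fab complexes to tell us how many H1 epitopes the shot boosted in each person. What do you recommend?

Your most important choice is which hemagglutinins to use. These volunteers grew up with H1 strains quite different from today's. The shot can recall those memory cells through weak, multivalent binding, but your assay needs a lone Fab to stay attached through purification. A boosted antibody could thus be invisible on the vaccine H1 and clear on an older one. Longer incubation or more digest will not keep it attached once free Fab is removed.

First, express two additional trimeric ectodomains, one from a seasonal H1 of 1977–1986 and one from around 1999.

Second, digest the IgG and give each visit its own reaction with each of the three antigens, since strains are indistinguishable in stain. The day 0 maps on the older proteins are what separate a boost from decades-old immunity.

Third, combine about 500 µg of Fab/Fc digest with 10 µg of antigen per reaction. Allow 16–20 hours at room temperature, purify by size exclusion, and stain at about 20 µg/mL after a brief, uniform delay.

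Fourth, gather 100,000–400,000 particles for each complex, estimating occupancy from side views and sorting nearby epitopes by three-dimensional classification.

Fifth, compare day 21 with day 0 antigen by antigen. Your answer is the number of distinct sites that appeared or increased on at least one. Affinity influences particle counts, so avoid reading them as titers. If sixty datasets are too many, pilot several volunteers and retain the antigens that contribute sites.

Finally, verify sites exclusive to an older H1 by competition assays on paired sera. Where feasible, isolate a matching monoclonal and compare its Fab kinetics on the old and vaccine proteins. Weaker but measurable vaccine binding supports recall. You can image that binding after an hour with a threefold molar excess of Fab, skipping size exclusion.

The evidence here is narrow, and nobody knows how often sites are missed within H1. Label unseen sites undetected rather than absent.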